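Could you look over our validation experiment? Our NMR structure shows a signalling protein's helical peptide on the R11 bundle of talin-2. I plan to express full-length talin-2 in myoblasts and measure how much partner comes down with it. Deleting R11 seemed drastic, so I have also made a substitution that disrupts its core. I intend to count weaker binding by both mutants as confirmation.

Change that criterion, because your structure could be right even if both mutants beat wild-type. R11 adjoins R12, which helps hold talin closed. Either mutation could loosen that contact and expose similar bundles whose combined binding exceeds what you removed. I would lean towards an increase, although the evidence is too limited to predict its size.

Run at least three experiments, normalising to captured bait and expecting wild-type possibly near background. Validate R11 as an isolated fragment, test other bundles likewise, and confirm that deleting the partner's motif eliminates any gained binding.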